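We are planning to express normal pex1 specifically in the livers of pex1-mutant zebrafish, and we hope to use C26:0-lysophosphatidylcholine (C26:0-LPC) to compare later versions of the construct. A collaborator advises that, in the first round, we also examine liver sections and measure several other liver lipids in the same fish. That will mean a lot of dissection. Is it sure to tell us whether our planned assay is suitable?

Yes, provided the livers recover on the other measures, that comparison will show whether C26:0-LPC follows their recovery at the ages you sample.

Without it, you could discard a working construct. In Pex1-G844D mice base-edited as newborns, C26:0-LPC sits at untreated levels in plasma and liver through about four months, while total liver C26:0, fat staining and gene expression nearly normalize. That is established for those mice. Your first round has to settle whether fish with a transgene behave likewise.

1. Raise treated mutants, control-treated mutants and wild types to the same age on the same food. Feeding matters because phytanic acid comes from the diet.

2. Confirm transgene expression in the liver and estimate how much of the organ it reaches. This takes the place of counting corrected alleles.

3. Assess liver histology, including fat staining, and measure liver total C26:0, phytanic acid and C26:0-LPC. Use tissue for the total, since even in rescued mice the plasma value falls only slightly. If you must pool livers, run all the lipids on the same pools.

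4. Verify that each readout separates control mutants from wild types. Only those that do can show recovery.

5. See where the treated fish lie between the two control groups on each readout.

If nothing improves, you have learned nothing about the marker, so examine delivery, expression and timing, then repeat. If C26:0-LPC comes down with everything else, adopt it for comparing constructs. If it stays high while the rest recover, you have shown that it misses the response, though you will not have shown why. In that case, report the elevation and rank your constructs by expression, histology and the lipids that responded.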